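A drug-resistant topoisomerase may break very little DNA, yet reach half-maximal breakage at a normal drug dose. It looks sensitive because the midpoint is defined against its own collapsed plateau.

In a mouse ear given ultraviolet B on one face, deep pigment falls on the shaded face, for unknown reasons. Comparing faces therefore exaggerates the exposed face's gain. Both relative measures conceal a shifted yardstick.

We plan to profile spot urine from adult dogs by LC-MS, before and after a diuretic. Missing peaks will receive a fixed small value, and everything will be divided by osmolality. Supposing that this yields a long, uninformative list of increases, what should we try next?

Here too, the yardstick differs between the things compared.

| Case | Shifting reference | Misreading |
|---|---|---|
| Enzyme | Plateau | Sensitivity retained |
| Ear | Shaded face | Gain overstated |
| Urine | Osmolality | Metabolites raised |

Anything constant grows when divided by something shrinking. A peak missing at both times would double if osmolality halved, and be credited to the drug. Unlike the shaded face, though, osmolality is supposed to change. The trouble lies in values that don't follow it, so creatinine or probabilistic quotient normalisation would repeat the error.

The next step is to test whether each raw signal remains quantifiable after the diuretic and scales with osmolality.

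- Remove the filled-in values, and treat nondetects as censored.
- Inspect the most dilute samples, count values below the quantification limit at each time, and exclude broadly unreliable features.
- Plot signal against osmolality on log axes, overall and within each time.
- Normalise features with slopes near one, and examine flat ones separately, undivided.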